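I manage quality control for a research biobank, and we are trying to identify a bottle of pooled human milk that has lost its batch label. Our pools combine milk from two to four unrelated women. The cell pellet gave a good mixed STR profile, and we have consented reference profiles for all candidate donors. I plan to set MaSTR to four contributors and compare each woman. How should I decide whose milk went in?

Use each woman's Overall LR, checking its definition in your release. Despite its "sub-sub-source" name, it assesses membership of the pool by multiplying locus LRs separately for each contributor position and averaging the products.

Avoid the higher Simple ("sub-source") LR, which does not keep positions consistent. One surplus contributor can push uninvolved women above 1, while their Overall LRs generally stay around or below 1.

Try two, three and four contributors wherever plausible, noting changed conclusions. Testing has been limited, so check non-donors against a labelled pool modelled with one extra woman.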